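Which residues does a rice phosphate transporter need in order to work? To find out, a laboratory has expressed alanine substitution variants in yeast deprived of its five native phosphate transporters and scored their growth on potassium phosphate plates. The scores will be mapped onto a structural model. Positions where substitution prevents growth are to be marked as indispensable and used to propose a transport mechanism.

Suppose visible growth requires phosphorus intake above T. A variant supplies u, so failure implies only u < T, whereas "indispensable" claims u ≈ 0. Glycerol-3-phosphate adds a sustaining supply g. The variant now receives g + u and the empty vector g, so u can become visible.

Therefore, preculture with 1 mM glycerol-3-phosphate, wash, starve for four hours, and plate a phosphate series, including zero, with and without that supplement. Call no variant inactive before reading both. A phosphate-dependent gain over empty vector suggests residual transport. This simplified argument has limited experimental backing, so check decisive variants by radiotracer uptake.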